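A biochemist measuring oxidised glutathione in blood would naturally assume that a solvent wash is harmless once the solvent layer is discarded. Yet washed samples can read low against unwashed standards, probably because a little solvent dissolves and inhibits the assay enzyme.

Someone preparing DNA for sequencing might similarly trust an enzyme that cuts adapters well in buffer. In the finished adapter-joining mixture it cuts poorly, probably owing to an unknown carried-over inhibitor. Each reference lacks something that the real sample contains.

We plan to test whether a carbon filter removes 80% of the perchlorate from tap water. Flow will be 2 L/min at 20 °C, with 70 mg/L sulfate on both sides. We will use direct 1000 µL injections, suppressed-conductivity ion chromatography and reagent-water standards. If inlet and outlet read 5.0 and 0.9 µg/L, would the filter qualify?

The calibrants are again cleaner than the samples, which lets suppression go unnoticed.

| Role | Enzyme cases | Filter test |
|---|---|---|
| Reassuring reference | Clean standard or adapter | Reagent-water standard |
| Interference | Probable carryover | Major anions |
| Casualty | Enzyme activity | Perchlorate peak shape |

The apparent 82% removal may flatter the filter, because this chromatographic loss is proportionally greater at low concentrations and so does not cancel.

Tap water can make perchlorate near 1 µg/L read 30–50% low, increasingly so with bigger injections. Experience differs among labs, so determine your own recoveries by spiking similar perchlorate-free water at both 1 and 5 µg/L. If these were 60% and 80% respectively, the corrected values would be 1.5 and 6.25 µg/L, only 76% removal. Confirm the outlet by matrix-matched calibration or mass spectrometry before approving the filter.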